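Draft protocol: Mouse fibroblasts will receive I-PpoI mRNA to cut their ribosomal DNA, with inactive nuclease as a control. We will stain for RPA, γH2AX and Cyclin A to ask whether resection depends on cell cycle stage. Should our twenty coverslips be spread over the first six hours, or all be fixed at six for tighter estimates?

Comments: Transfection stress might cause foci, but the inactive control covers that. The weightier issue is that the second design judges a triggered response from one late look. Processes keep running while we wait, and can undo an early contrast. In non-growing yeast living on labelled formate, metabolite labelling can peak and then fall, probably through starvation, so late harvests understate assimilation.

Here, G1 cells could catch up, making stage seem irrelevant. In human cells, resection is largely confined to S/G2 for two hours but appears in G1 from about four, possibly because recutting makes breaks persist. Mouse timing needs checking, so spread the coverslips.

1. Fix at 0, 1, 2, 4 and 6 hours.
2. Compare stages as soon as both are clearly damaged and S/G2 cells show RPA above background.
3. Report any later G1 signal separately.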